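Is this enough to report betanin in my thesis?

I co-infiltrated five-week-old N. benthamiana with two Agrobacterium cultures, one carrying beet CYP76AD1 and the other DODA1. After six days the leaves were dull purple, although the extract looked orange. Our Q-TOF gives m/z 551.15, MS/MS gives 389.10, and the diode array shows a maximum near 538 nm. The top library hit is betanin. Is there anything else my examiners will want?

Neither of your cultures carries a glucosyltransferase, yet your product has a sugar on it. The leaf added that, and in this host you should expect mainly gomphrenin I, the 6-O-glucoside of betanidin. Betanin is the 5-O-glucoside. A flavonol glucosyltransferase with its own positional preference is a plausible cause.

Your library hit cannot decide this, because betanin, isobetanin and gomphrenin I share that mass and fragment and absorb at almost the same wavelength. You need retention times against both standards.

1. Obtain gomphrenin I, which can be isolated from Gomphrena globosa flowers, as well as betanin. Beetroot extract will locate betanin and isobetanin.
2. Infiltrate again, adding a control with a cyclo-DOPA or betanidin 5-O-glucosyltransferase as a third gene. Keep uninfiltrated tissue too. Collect several leaves on different days, since the proportions vary.
3. Freeze and grind the samples. Extract on ice with 10 microliters per milligram of 50% methanol, 1 mM ascorbic acid and 0.5% formic acid.
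4. Start with a 20-minute C18 gradient from 2 to 22% acetonitrile in 0.1% aqueous formic acid. Go no further until your standards separate.
5. Plot m/z 551.1 and 389.1. Coeluting 389 is probably a fragment, and free betanidin may be too unstable to see. Check 470 nm and m/z 340.1 for vulgaxanthin I, a yellow pigment that could contribute to your orange extract.
6. Match retention times, then add each standard to its own aliquot of extract. The correct one gives a single taller peak. Your three-gene control should contain betanin and essentially no gomphrenin I.

The evidence for gomphrenin I is limited and the host enzyme is unidentified, so let your spikes determine what goes in the thesis. If you need betanin itself, keep the third gene in, which should also give you considerably more pigment.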